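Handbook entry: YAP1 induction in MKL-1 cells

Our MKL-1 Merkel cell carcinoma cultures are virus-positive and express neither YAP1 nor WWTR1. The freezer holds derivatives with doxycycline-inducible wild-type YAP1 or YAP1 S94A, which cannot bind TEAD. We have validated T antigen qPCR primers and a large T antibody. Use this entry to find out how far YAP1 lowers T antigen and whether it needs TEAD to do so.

1. Add an inducible GFP line in the same vector. S94A is an unsafe baseline because it can raise T antigen while wild-type lowers it.
2. Grow all three lines with and without doxycycline to account for their different starting levels.
3. Take RNA around day 3, before viability falls, and protein around day 6. Dissociate enzymatically, since wild-type cultures clump.
4. Check that only wild-type induces CCN1. This verifies that S94A fails to activate TEAD, but leaves its other activities untested.
5. Calculate L = log2(induced/uninduced) for each line. Report W = L(wild-type) − L(GFP) and M = L(S94A) − L(GFP), with two-sided tests because either direction is possible. Comparing wild-type directly with S94A gives W − M, which counts any mutant-driven rise as repression.
6. Read negative W with zero or positive M as support for TEAD dependence, expecting wild-type to roughly halve the RNA. Similar shifts in both suggest TEAD independence or overexpression stress.
7. Confirm both effects by blot. The mutant's rise is unexplained and rests on few cell lines, so measure its size in ours.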